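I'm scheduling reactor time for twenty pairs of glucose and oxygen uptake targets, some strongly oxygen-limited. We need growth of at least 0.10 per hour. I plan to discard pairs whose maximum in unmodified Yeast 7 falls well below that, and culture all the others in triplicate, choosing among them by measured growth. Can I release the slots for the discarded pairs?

A maximizer facing scarcity can exploit unrealistic routes, and Yeast 7 does so. A loop through its aspartate transporter r_1117 exaggerates growth at high glucose-to-oxygen ratios, so some of your numbers may well be inflated.

To mislead you, however, a high prediction would have to be accepted as evidence of good growth. You use predictions only to reject. Closing a reaction can never raise a maximum, so every pair that fails with the loop would also fail without it, and the survivors will be judged in real cultures.

Run the screen as planned, release those slots, and book triplicates for the rest.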